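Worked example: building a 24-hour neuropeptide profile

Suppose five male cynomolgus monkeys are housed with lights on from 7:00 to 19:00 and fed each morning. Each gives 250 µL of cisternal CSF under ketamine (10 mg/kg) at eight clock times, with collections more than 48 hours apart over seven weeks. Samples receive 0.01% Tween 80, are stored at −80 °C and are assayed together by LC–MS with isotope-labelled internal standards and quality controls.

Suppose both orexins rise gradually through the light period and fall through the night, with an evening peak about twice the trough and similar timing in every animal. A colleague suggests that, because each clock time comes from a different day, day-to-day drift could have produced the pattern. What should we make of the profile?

Your colleague is right that clock time and collection day are linked, so consider what drift would have to do. Random daily variation would scatter the peaks among animals. A steady trend over seven weeks, with times sampled in clock order, would give a ramp and an abrupt reset. To produce a gradual rise and fall, something shared by all five monkeys would have to double orexin and then reverse in step with the schedule. That is unlikely under stable housing, and assaying everything together removes between-run drift.

Ketamine does more than immobilize: it alters arousal and could change orexin release, as could waking an animal for injection. However, the dose is the same throughout, and cisternal CSF reflects release accumulated over much longer than the minutes a tap normally takes. Night-time disturbance would tend to raise the trough and flatten the curve. More than 48 hours is ample to clear the drug, and 250 µL of CSF is replaced in roughly ten minutes.

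The other candidate is peptide recovery. Orexins stick to needles and tubes, and the Tween that limits this can suppress ionization or carry peroxides that oxidize the methionine in orexin B. But every sample receives the same Tween, the labelled standards correct for suppression, and storage losses over seven weeks at −80 °C should be small. Losses before the standards are added could lower absolute concentrations, but have no reason to track clock time twofold in both peptides.

I would accept the profile as a real daily rhythm, with orexin building through the waking day to an evening peak about twice the trough. Plotting residuals against collection date would address your colleague's point without new samples. Call it diurnal, since this design does not separate the internal clock from light, wakefulness and feeding.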